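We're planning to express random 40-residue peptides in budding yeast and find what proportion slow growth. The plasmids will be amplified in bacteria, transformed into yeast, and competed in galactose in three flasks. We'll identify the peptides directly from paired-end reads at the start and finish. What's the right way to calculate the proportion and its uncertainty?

Your list of subjects will be discovered after rounds of copying. Whenever that is so, one founder may appear under many slightly different identities, and its behaviour gets counted for each.

This happens in bacterial peptide libraries, where variants can survive read filters and recur in every replicate. I can't say how much to expect in yeast, but your plasmids pass through both hosts. A large inhibitory family would exaggerate your proportion, a harmless one would dilute it, and either would make it look too precise.

Check by plotting all pairwise mismatch counts, including flanks. Unrelated peptides should centre near 38, while relatives should lie near zero. Cluster by single linkage, choosing a cutoff where the groups are stable. If all are singletons, count sequences. Otherwise, take the member of each family with the smallest standard error, and calculate both proportion and interval with families as the units.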